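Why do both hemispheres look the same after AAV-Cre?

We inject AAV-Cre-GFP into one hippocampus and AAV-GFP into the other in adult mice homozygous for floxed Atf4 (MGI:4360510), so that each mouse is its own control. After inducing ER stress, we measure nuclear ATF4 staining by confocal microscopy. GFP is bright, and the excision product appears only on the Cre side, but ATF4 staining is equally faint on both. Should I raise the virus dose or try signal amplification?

Matching hemispheres can arise when the inherited allele is already inactive, since both sides carry it whichever virus they receive. Your allele reportedly has a cassette that disrupts the first splice donor, leaving homozygotes ATF4-deficient without Cre. Excision still occurs, but there is no protein to lose. This has been described in just one colony, with protein examined in sensory ganglia, so check the hippocampus yourself.

Before adjusting anything, sequence across the insertions and compare the exon 1 junction with the reference. Then give uninjected homozygotes and wild-type littermates the same stress, confirming it with an ATF4-independent marker such as phosphorylated PERK. Stain them together and image at identical settings. Subtract background, average the nuclear intensity for each mouse, and divide the homozygote mean by the wild-type mean.

If wild types are also faint, troubleshoot the induction or staining. If they are bright and the ratio is near zero, more virus cannot help, so use a validated allele or local knockdown in wild types. A partial signal requires wild-type controls throughout. Rely on the opposite hemisphere alone only if the ratio is near one and the mice are otherwise normal.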